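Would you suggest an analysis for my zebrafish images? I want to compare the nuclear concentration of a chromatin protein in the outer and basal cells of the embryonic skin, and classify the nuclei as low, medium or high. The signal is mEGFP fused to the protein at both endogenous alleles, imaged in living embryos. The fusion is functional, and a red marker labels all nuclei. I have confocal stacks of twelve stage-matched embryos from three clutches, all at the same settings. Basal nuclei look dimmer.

You can compare the intensities directly. Brightness differences between cell types need confirmation with a second antibody when the signal depends on antibody binding, because an epitope may be more accessible in one type than another. Your signal comes from a fluorophore built into the endogenous protein, so that concern does not apply, and ordinary quantification is appropriate.

1. Check that the nuclei are unsaturated and that the detector was within its linear range. Correct uneven illumination with a flat-field image. Use the skin facing the objective, so that both layers lie at shallow, similar depths.

2. Segment nuclei in the red channel, which gives faint and bright green nuclei the same chance of inclusion. Assign each to its layer by position. Exclude dividing cells and nuclei cut off by the edge of the stack.

3. Measure mean green intensity within each mask and subtract background, ideally estimated from untagged embryos at the same settings. Use the mean because you are asking about concentration. Summed intensity would also depend on nuclear volume.

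4. For each embryo, calculate r = log2(median basal intensity/median outer intensity). Zero means equal signals, and −1 means that basal nuclei have half the signal. Pairing within embryos removes overall brightness differences caused by mounting.

5. Estimate the mean of r and its confidence interval with embryos as replicates, accounting for clutch. Plot every embryo's value. This matters most for your uncertainty, because hundreds of nuclei from one embryo are not independent observations.

6. Divide each nucleus's intensity by its embryo's overall median, pool both layers and cut the values into thirds. Report the fraction of each layer in each class per embryo. Show the continuous distributions too, since the boundaries are a convenience.

If the interval for r lies below zero, report that basal cells have a lower nuclear concentration of the tagged protein, and give 2 raised to the mean r as the estimated ratio.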